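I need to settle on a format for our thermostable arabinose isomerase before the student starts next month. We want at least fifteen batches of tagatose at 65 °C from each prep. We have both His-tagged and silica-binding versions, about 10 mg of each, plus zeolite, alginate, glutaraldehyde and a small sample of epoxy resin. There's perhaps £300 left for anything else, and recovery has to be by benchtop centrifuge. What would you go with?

I'd crosslink the silica-binding version on zeolite, which is cheap and pellets easily. Alginate tends to leak enzyme at 65 °C.

1. Bind 2 mg to about 200 mg of washed zeolite for an hour at pH 7.5, checking the supernatant for uptake.
2. Fix with 10% glutaraldehyde in pH 6 phosphate for 1.5 hours at 4 °C, quench with Tris and wash with 0.5 M NaCl. Light crosslinking can let enzyme leach. Yours may need less, so first try 0.5% to 10% on small portions, choosing the lowest that preserves activity and stops elution by 1 M betaine, pH 6.
3. Run batches near pH 7 to limit browning, with 1 mM manganese if your enzyme needs it. Keep each prep in one tube to avoid losing solids.

Alongside, couple 2 mg of His-tagged enzyme to epoxy resin overnight in 1 M phosphate. Compare five batches, and if the zeolite leaks or loses over about 3% per batch while epoxy holds, spend the £300 on resin.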